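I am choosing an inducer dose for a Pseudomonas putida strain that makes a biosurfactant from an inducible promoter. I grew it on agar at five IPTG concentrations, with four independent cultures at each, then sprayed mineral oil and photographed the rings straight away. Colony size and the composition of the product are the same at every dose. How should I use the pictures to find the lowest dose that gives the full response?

Most people would plot ring width against dose, and that is the right analysis here.

Ring widths become hard to compare when colonies release different compounds, because one that moves poorly over agar can look weak even when it is very active. In that case you would also test how drops of colony extract spread on Parafilm. Your product has the same composition throughout, so that source of bias is absent and the photographs will do.

For each colony, measure the distance from its margin to the outer boundary of the ring. Plot all four values at each IPTG concentration, along with their mean and its uncertainty. Look for the point where the curve levels off, and choose the lowest dose whose response lies within replicate error of that plateau. If the widths are still climbing at your highest dose, extend the series before choosing.

Describe your choice as the lowest tested dose giving the maximum ring width, because the rings do not give a product concentration.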